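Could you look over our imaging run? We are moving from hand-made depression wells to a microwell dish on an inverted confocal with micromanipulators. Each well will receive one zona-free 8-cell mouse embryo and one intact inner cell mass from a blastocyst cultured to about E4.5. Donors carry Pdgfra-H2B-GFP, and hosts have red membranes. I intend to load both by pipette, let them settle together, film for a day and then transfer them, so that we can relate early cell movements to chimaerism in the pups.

Add an orientation step before loading. Settling lets either side of the donor meet the host, and a new dish does not change what follows. When the GFP-positive primitive endoderm points away from the blastomeres, it persists on the outside in place of trophectoderm. You would film embryos that can cavitate and implant but give you no pups to compare.

1. Put the partners, separated, in a drop of M2 containing 300 µg/ml phytohaemagglutinin.
2. Using the green channel, roll the inner cell mass with a blunt pipette until its endoderm faces the host and its epiblast faces away.
3. Bring them together and wait until they hold.
4. Rinse in M2 and load one joined pair per well in KSOM under oil.
5. Take a first stack to verify that green nuclei lie at the contact, since loading could dislodge the donor.

During filming, flag any aggregate that retains green cells on its outer surface. Validate the setup by fixing a few at 48 hours and checking for a continuous CDX2-positive shell around the donor.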